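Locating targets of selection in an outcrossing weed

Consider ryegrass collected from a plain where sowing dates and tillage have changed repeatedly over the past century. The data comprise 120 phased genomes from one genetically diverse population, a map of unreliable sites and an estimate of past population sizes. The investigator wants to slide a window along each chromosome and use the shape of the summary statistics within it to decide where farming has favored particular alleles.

The customary classifier has five outputs: completed hard and soft sweeps, their linked regions, and neutrality. Recent selection, however, leaves sweeps in progress. One might hope that their remaining diversity would earn them a soft label. In fact, partial hard sweeps rarely receive it. Most are labeled linked, so a perfectly centered target is dismissed as a bystander.

Give these sweeps their own categories.

1. Add partial hard, partial soft and two matching linked classes. Simulate roughly 2,000 examples per class under the estimated history.
2. Divide regions into 11 subwindows, with selection in the sixth or, for linked examples, randomly in another.
3. Stop partial sweeps uniformly between 0.20 and 0.99, and begin soft sweeps no higher than 0.20.
4. Impose the real masks and ancestral-allele error rate.
5. Train a convolutional network on diversity, frequency-spectrum, linkage, iHS and SAFE summaries, normalized across subwindows with related rows adjacent.

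Expect to identify roughly three quarters of partial hard sweeps and perhaps half of partial soft ones, sacrificing little on the original categories. Not every group finds this, so compare held-out confusion matrices with and without the additions.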